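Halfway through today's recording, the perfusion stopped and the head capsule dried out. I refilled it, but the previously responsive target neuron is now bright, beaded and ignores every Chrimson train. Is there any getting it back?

Almost certainly not, I'm afraid. A bright, beaded, unresponsive neuron is calcium-loaded and degenerating, and even a partial recovery wouldn't give trustworthy data. Start a new fly.

Keep the trials from before the flow stopped if their baseline and responses were stable, and exclude everything from the first upward drift.

Before remounting, check for an empty reservoir, air lock or salt clog, then run the perfusion for ten minutes. Raise the suction tip so that a pool stays over the brain if inflow fails again.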